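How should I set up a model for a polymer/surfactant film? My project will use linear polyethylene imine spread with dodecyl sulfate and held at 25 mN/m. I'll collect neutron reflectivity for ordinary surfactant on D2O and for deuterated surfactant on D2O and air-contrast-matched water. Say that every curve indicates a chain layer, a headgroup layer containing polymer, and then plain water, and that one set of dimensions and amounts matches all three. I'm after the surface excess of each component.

Use an ordinary simultaneous fit, with the same structure for every isotopic combination, or contrast.

There is a related system where this needs more thought. Spread films of hyperbranched polyethylene imine and dodecyl sulfate at 40 mN/m show no resolved structures beneath the monolayer with deuterated surfactant on D2O, yet the other two contrasts jointly fit around 40% coverage of polymer-wrapped patches. The explanation is still undecided. It is a reason to compare shared and separate coverages whenever any contrast shows material under the monolayer.

What decides your case is that every curve goes straight from the headgroup layer to water, and one structure matches them all. Polymer among the headgroups belongs to the monolayer. You have no underlying patches to assign, so extra coverage parameters would only loosen the fit.

1. Build two layers between air and water, one for the chains and one for the headgroups, bound polymer and solvent.

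2. Enter the scattering length densities appropriate to each contrast. Account for the polymer's exchangeable protons, since exchange with the water changes its scattering.

3. Link the thicknesses, roughness and volume fractions across the three curves. Give each measurement its own background.

4. Require equal molar amounts of chains and headgroups, because each surfactant molecule has one of each. Let water fill whatever space remains in the headgroup layer.

5. Refine against all three curves at once, and obtain the parameter uncertainties from that fit.

6. Calculate each surface excess as Γ = φd/(N_A V), where φ is the component's volume fraction, d is its layer's thickness, N_A is Avogadro's number and V is its molecular volume. Use the chain layer and chain volume for the surfactant, and the repeat unit volume for the polymer.

Report those two surface excesses, with their uncertainties, from the shared fit.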